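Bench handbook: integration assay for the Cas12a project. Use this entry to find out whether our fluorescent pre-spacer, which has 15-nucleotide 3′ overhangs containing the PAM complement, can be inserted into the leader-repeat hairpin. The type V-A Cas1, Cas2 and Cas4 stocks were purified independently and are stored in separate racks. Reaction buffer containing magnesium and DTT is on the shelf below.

Most people would first combine everything, but Cas1 can block Cas4 trimming, leaving no detectable product.

1. Incubate 10 nM pre-spacer with about 5 µM Cas4 alone for 30 minutes at 18 °C, so trimming proceeds unhindered. Titrate beforehand, because Cas4 can destroy the DNA.
2. Then add 1 µM Cas1, 5–10 µM Cas2 and hairpin for 30 minutes at 30 °C, because the ends can now be integrated.
3. Include an everything-together tube, because evidence for this order is limited.

A co-expressed, co-purified complex avoids the need for two incubations.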